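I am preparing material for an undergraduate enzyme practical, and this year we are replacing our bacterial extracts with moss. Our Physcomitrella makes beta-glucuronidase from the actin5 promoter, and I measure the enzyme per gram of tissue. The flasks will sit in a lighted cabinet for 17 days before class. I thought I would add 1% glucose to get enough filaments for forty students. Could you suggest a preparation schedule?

Leave the glucose out. Over 17 days, it could leave you with no extra moss and only a small fraction of the enzyme. Auxin encourages the same filament type, caulonema, but can increase production, so appearance tells you little.

Rehearse with six sugar-free flasks, adding 10 µM 1-naphthaleneacetic acid to three. Assay on days 7, 12 and 17, multiply enzyme per gram by tissue weight, and repeat the best schedule for class. Your enzyme may respond differently, as the evidence is narrow. Three additional glucose flasks, followed to day 17, would tell you.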